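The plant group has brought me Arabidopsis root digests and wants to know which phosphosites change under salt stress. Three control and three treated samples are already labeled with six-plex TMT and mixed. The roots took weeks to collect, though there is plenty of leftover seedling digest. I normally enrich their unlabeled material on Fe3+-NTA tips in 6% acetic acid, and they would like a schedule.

The tags are already on, so my past yields are a poor guide. Acid that suits bare phosphopeptides can send labeled ones into the waste, taking all six channels together and leaving believable fold changes for whatever survives. I should plan to bind in 0.5% aqueous acetic acid, pH about 3, with acetonitrile left out.

That advice rests on human cell digests, so I need to confirm it for plants before touching the roots. I will tag some seedling digest and split it between tips equilibrated and loaded at 6% and at 0.5%. Both get washed with 1% TFA in 80% acetonitrile and then 0.5% acetic acid, and eluted with 200 mM ammonium dihydrogen phosphate. After desalting, I will compare phosphopeptide numbers, purity and the intensities of common precursors.

The unbound fractions and washes get dried, desalted and passed over fresh tips at 0.5%. First-pass area over the sum of both passes gives me a recovery estimate, flattering because some peptides may escape twice. I will schedule the roots after that pilot.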